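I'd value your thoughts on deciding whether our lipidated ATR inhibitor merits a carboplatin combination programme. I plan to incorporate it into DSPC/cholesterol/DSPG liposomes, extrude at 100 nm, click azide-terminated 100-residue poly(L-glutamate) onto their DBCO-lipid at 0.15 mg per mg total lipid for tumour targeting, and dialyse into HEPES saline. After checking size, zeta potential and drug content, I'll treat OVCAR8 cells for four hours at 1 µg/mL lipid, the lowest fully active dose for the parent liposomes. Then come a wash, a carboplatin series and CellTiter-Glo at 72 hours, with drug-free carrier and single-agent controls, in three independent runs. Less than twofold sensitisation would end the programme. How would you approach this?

For this inhibitor to work, it has to get from a liposome bilayer to nuclear ATR and be there while carboplatin adducts stall replication. Its lipid anchor and the rigid DSPC/cholesterol membrane should hold it through coupling and dialysis, and your drug assay would reveal losses. Sizing covers aggregation, while the empty carrier covers toxicity. That same firm retention, though, means release probably depends on the cell internalising and dismantling the particle.

So what happens when the coated particle meets an OVCAR8 cell? Taking the polymer as roughly 15 kDa, I estimate up to one chain per 150 lipids, or several hundred per liposome. That is enough to replace the parent's surface with a long, anionic coat. It could reduce contact with the cell, or bind well while holding the particle at the plasma membrane. Good tumour targeting need not mean rapid entry, and neither zeta potential nor drug content distinguishes these fates.

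At four hours, the wash removes unbound particles, while bound ones may remain outside with their cargo. Carboplatin then arrives in cells whose ATR could still be working. The dose leaves little margin, because 1 µg/mL is only just fully active for the parent. Any substantial slowing of uptake could push sensitisation below twofold, and your controls would make this look just like an ineffective inhibitor. The parent's activity already suggests that the molecule works when delivered.

I think the risk of a false negative is substantial, although I cannot be sure how this coating will behave. I would make two changes. First, run uncoated parent liposomes alongside at matched drug dose. Second, measure carboplatin-induced CHK1 phosphorylation after the wash, and apply the stopping rule only where ATR is demonstrably inhibited. If only the parent sensitises, the coating needs rethinking and the programme should continue.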